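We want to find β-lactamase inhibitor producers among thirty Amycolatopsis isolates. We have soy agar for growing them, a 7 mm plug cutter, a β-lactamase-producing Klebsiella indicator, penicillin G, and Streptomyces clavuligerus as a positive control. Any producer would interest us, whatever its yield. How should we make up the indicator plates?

Your reference is a star performer, while your unknowns may be modest. Conditions tuned to the first can leave the second below detection. In protein tagging, a brief biotin pulse that works in cell lines can leave primary T cells blank, although more biotin for longer labels them.

So if you pick a penicillin dose because S. clavuligerus gives big zones, you risk false negatives. With Streptomyces, the customary 6 µg/mL can miss inhibition that shows at 60, probably because partly blocked enzyme handles the lower dose. I can only suspect this for your genus.

To find out, pour matched plates at 0, 6 and 60 µg/mL and put every isolate on all three. Check for a confluent lawn at 60 and no zones around sterile plugs. Follow up every penicillin-dependent zone, including those seen only at 60.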